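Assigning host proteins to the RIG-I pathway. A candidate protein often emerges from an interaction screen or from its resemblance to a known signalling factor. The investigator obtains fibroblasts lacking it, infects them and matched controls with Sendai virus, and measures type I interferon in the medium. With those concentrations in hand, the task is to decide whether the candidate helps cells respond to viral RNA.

Challenge the cells with several stimuli before interpreting a normal response. Wild-type Sendai reveals the absence of core components such as MAVS, yet it can elicit strong, equal interferon when a partial contributor is missing. Set it beside established strains lacking functional C or V, its interferon antagonists, using the same dose and sampling time. Include an unrelated RIG-I agonist, such as Newcastle disease virus, and transfect in vitro-transcribed double-stranded RNA to stimulate without viral proteins. Examine MDA5 with transfected long poly I:C or encephalomyocarditis virus.

Next, assay IL-6 together with IFNα and IFNβ, beginning with any supernatants already frozen. NF-κB signalling may be impaired even where interferon is intact, so judge the two separately. Verify a defect by NF-κB DNA binding or IκBα transcripts.

Examine both IRF3 and IRF7, since normal IRF3 dimerisation can accompany reduced interferon. Track IFNα subtypes other than α4, which depend on IRF7. Collect early samples and measure secreted protein too, because the transcript difference may reverse by 24 hours. To assess phosphorylation, express IRF7 equally in both genotypes, as resting fibroblasts have little. Divide phospho-IRF7 at each time by total IRF7 at time zero, because stimulation degrades the protein.

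Finally, put the candidate back and test for rescue with a stimulus that exposed the defect. Check also whether the knockout restricts viral replication less effectively.

Rescuable defects with several stimuli indicate a contribution, and any remaining interferon suggests a parallel route. Normal results throughout support dispensability in that cell type, though redundancy is possible. A normal result with wild-type Sendai alone shows only that secretion was unchanged for that virus, dose and time.

Knowledge of this masking rests on lightly replicated work on TRAF6 in mouse fibroblasts. Viral antagonism is a plausible cause, but the mechanism, frequency and usual size are unknown, so each candidate needs its own comparison.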